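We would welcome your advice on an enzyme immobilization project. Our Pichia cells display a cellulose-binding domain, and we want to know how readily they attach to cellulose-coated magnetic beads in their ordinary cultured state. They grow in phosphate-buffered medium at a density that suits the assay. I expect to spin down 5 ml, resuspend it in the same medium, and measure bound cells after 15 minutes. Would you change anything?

I would drop the spin. In S. cerevisiae displaying the adhesin Als5p, pelleting once and resuspending gently makes initial adhesion and aggregation about 1.7 times as high, even in the same medium. Whether your Pichia responds likewise is unsettled, so regard the spin as a possible influence that your assay has no need for.

Gently pipette culture straight onto the cellulose beads in its buffered medium, without vortexing. Fix the bead ratio, shaking and timing, run triplicates from at least two flasks, and take that result as the cells' ordinary attachment.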